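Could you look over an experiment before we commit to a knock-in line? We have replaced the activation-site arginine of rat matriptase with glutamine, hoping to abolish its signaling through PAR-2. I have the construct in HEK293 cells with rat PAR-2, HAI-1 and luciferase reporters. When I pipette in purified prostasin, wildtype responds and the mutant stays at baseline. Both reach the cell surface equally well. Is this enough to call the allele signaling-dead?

Hold off until you have retested it with prostasin expressed in the same cells. Zymogen-locked matriptase can be silent with soluble prostasin yet signal about as well as wildtype with the active, membrane-anchored form. Your wildtype control and surface measurements cannot expose that error.

1. In a 24-well plate, cotransfect 100 ng of full-length rat prostasin plasmid per well, keeping its anchoring signal intact. Include 100 ng each of matriptase, HAI-1 and PAR-2 plasmids, 50 ng of serum response element firefly reporter and 20 ng of Renilla reporter.
2. Cross wildtype, mutant, catalytically dead and no matriptase with active prostasin, inactive prostasin and empty vector.
3. Change the medium at 18 and 48 hours, starve overnight, and read without adding protein.
4. Divide each firefly/Renilla ratio by the no-matriptase ratio for that prostasin condition.

If your mutant signals with active prostasin while the negative controls stay low, it is functional. Anchorage is the likely explanation, but the evidence rests on one overexpressed mutant and may not transfer to rat proteins. Run human R614Q with human prostasin alongside, and trust a negative only if that pair works.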